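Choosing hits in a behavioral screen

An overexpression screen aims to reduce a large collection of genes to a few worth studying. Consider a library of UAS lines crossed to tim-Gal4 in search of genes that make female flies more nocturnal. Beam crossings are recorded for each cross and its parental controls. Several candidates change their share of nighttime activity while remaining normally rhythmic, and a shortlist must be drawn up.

Judge hits against flies that make an irrelevant protein. Expression with tim-Gal4 can itself move activity between day and night, leaving period and rhythm strength untouched, so a screen scored against nonexpressing parents can collect false hits.

In every batch, include matched UAS-lacZ and UAS-luciferase lines crossed to the driver. Divide each fly's day-night difference in mean activity by the sum of those means. Shortlist candidates that consistently differ from both reference proteins and their own parental controls. The artifact is documented only in males, so gauge it in females by comparing each reference cross with its parents.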